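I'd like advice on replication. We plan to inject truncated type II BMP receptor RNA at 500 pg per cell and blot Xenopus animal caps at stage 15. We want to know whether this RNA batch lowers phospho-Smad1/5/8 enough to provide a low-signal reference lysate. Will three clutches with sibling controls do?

A single high dose of blocker can mislead when a second affected process gets counted as the first. Valinomycin, added to relieve an enzyme of an opposing voltage, can also inhibit it and hide the speed-up.

Your receptor can suppress Activin/Nodal–Smad2 while only partly blocking BMP, and the combination promotes retina. Findings vary, so anyone attributing fate to BMP should check both phospho-Smads and dose below Smad2 suppression, if that proves possible. Anyone making retina elsewhere should compare with and without Activin/Nodal inhibition, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.

You, however, are measuring the very band you want reduced. Smad2 may well fall too, but that cannot change whether the lysate serves. Use your three clutches, normalize to loading, and compare each with its siblings.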